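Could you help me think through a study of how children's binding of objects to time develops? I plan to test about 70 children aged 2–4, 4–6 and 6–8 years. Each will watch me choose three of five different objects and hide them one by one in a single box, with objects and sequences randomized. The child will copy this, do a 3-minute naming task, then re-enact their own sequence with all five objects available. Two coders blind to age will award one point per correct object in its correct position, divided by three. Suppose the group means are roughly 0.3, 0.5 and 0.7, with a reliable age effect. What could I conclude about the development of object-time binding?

The obvious reading is that binding improves with age. However, each point requires remembering both the object and its position. Guessing scores 0.2, and knowing all three objects without their order averages 0.33, so the older groups clearly retain some order. But the rise could still come from forgetting fewer objects: children who place every remembered object equally well will score higher if they remember more of them.

Score object selection separately, then compare ordering among correctly selected objects against chance, using each child's own hiding sequence. Unless an age effect survives that analysis, you can conclude that memory for object sequences improves, but not that binding itself does.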